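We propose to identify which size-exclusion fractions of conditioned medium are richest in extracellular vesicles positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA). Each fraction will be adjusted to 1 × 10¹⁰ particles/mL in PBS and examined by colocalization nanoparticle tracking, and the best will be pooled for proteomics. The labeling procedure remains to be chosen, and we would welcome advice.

The selection requires two reporters to share a very small particle without disturbing each other. Separate targets cannot ensure this, because whatever binds one target may cover the other or dampen fluorescence nearby.

Which of these occurs here, if either, is unproven, but ConA can nearly abolish MitoLite detection when the two are added together. The richest fractions could then read close to background and be thrown away.

The proposal should therefore specify MitoLite first and ConA later. After titrating each dye separately, incubate 10 µL of sample with 1 µL of MitoLite in the dark at room temperature, provisionally for an hour. Follow with 1 µL of ConA, without washing, and dilute to 1 mL with PBS after about two hours overall.

Some interference may persist, so please include a pilot with unstained, single-stained, simultaneous and sequential aliquots of one preparation, matched for volume, dye concentration and exposure. Express each fluorescent count as a fraction of the scatter count, and compare dual with single staining in both channels. Any loss beyond replicate variation calls for trying a longer first incubation or less ConA before fractions are pooled.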